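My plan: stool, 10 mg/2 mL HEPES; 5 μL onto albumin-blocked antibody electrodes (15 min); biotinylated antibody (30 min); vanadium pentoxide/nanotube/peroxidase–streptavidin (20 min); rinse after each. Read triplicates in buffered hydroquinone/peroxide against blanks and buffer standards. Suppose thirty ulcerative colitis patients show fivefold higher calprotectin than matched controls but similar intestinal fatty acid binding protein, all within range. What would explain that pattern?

I picture calprotectin leaving a neutrophil that has just crossed inflamed colonic mucosa. It has only a short journey into stool, and its calcium-bound form resists proteases. Suspension in HEPES and roughly an hour of capture, labelling and rinsing should leave it recognisable.

Could its companions foul the electrode or add signal? They arrive diluted about 200-fold, so each blocked surface meets only 25 μg of stool, and they are rinsed three times before peroxide appears. Residual haem should contribute little beside the catalytic label. Some suppression relative to buffer standards could shift absolute concentrations, but inventing this pattern would require a severalfold effect specific to both patients and the calprotectin electrode. General fouling or background should disturb both assays, so I find that unlikely.

Intestinal fatty acid binding protein has a different history. It lives mainly in small-intestinal enterocytes, which ulcerative colitis largely spares, so it should be shed at much the usual rate. It then spends hours among proteases on its way out. Losses there could obscure a modest difference, but it is measurable in both groups, and I have little reason to expect a large increase that needs hiding.

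I would read the pattern as real neutrophilic inflammation of the colon, with no detectable increase in small-intestinal enterocyte damage. That is what ulcerative colitis should produce. The unchanged fatty acid binding protein is entirely compatible with injured colonic epithelium, which contains little of it to release.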